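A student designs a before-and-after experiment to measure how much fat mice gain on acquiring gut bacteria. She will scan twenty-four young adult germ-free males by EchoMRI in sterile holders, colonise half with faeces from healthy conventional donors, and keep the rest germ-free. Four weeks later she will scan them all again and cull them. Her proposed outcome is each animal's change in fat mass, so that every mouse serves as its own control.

**1. Will each mouse's change in scanned fat measure what it gained?**

It will not do so reliably. Colonisation shrinks the full caecum from around 3 g towards 0.5 g, in an animal with only 2–4 g of fat. EchoMRI seems to treat germ-free caecal contents as a shifting mixture of fat and water, so a small part or nearly half of a baseline reading may be spurious. As the caecum shrinks, the loss of false fat can cancel a real gain.

Calibration does not deal with gut contents, and no fixed discount suits such a variable error. Deducting the caecum from body weight leaves the fat estimate untouched. Scanning after excision can artificially increase readings in conventionally colonised mice.

**2. What procedure should she follow?**

Her primary outcome should be blindly dissected depot mass, compared between groups at week four.

First, she scans the live mice if she wants lean mass, which is affected fairly evenly across groups and remains a usable covariate.

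Second, at the cull, she weighs each animal, then removes and weighs its full caecum, which would give the group away.

Third, a partner who knows neither treatment nor caecal size dissects and weighs the interscapular brown, inguinal white and visceral white fat, keeping to boundaries defined beforehand.

Finally, she compares each depot in grams. To allow for size, she fits depot mass = intercept + group effect + slope × size. Size is either live lean mass or body mass minus full caecal mass. Total weight is unsuitable because about a tenth of a germ-free mouse is caecum.

**3. How should she check and describe her findings?**

Support for this approach is narrow, confined to young chow-fed males and unverified by chemical carcass analysis. She should therefore plot final scanned fat against summed depots by group, looking for raised or more scattered germ-free values. She should present depot weights as an adiposity index, since dissection misses some fat, and explain that unchanged scans cannot demonstrate unchanged fat stores.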